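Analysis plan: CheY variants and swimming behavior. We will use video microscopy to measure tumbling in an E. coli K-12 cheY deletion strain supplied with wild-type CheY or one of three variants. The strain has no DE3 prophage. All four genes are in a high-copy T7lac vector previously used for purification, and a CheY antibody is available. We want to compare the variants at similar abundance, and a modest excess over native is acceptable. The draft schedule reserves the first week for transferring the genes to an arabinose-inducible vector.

Titrate the existing plasmids with IPTG in the deletion strain before committing to any cloning. A high-copy T7lac vector can give adjustable expression without T7 RNA polymerase, so the transfer may be unnecessary.

Each transformant will be grown at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG and harvested at OD600 0.6. Lysates will be immunoblotted beside the undeleted parent. Relative abundance will be calculated as CheY signal per unit of total protein, divided by the same quantity for the parent.

Each construct will then be filmed at the dose that brings it to a shared abundance. Variants that cannot be matched will be compared only with others at a similar level. Empty-vector cells will be filmed at every selected dose and will serve as the negative control, since uninduced cells may already contain CheY.

Evidence for this approach is narrow, and CheY is more abundant than many regulators, so the pilot blot will decide. Subcloning will proceed if protein is undetectable, unresponsive or outside the useful range.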